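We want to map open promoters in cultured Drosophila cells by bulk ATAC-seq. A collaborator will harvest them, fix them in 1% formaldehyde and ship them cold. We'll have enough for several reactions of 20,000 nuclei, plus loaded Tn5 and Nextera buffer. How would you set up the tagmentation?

Your samples will have been modified in a way that the standard method wasn't built around. Modification can move the best operating point, so the familiar one makes good material look poor. Indole's protection of bacteria against an antibiotic is like this: some mutants appear to lack it until you vary the dose, perhaps because they balance defence and stress differently.

Think of fixation as the mutation and temperature as the dose. At the usual 37 °C, you might get muted promoters and blame the shipping.

Fixed human lymphoblastoid nuclei gain about 1.5-fold in enrichment at transcription start sites at 55 °C, whereas native ones lose enrichment. Whether fly cells follow suit needs checking. Divide one batch between 37 °C and 55 °C, tagment for 30 minutes without shaking, and reverse crosslinks with SDS and proteinase K at 65 °C for 15 hours. If the effect carries over, the hotter library should show sharper promoters, more mitochondrial reads and slightly less enhancer coverage. In that case, use 55 °C throughout and sequence deeper.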